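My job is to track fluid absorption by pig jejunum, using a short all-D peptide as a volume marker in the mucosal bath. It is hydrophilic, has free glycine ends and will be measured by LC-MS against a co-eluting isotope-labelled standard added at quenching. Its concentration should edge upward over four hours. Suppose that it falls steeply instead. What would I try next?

Instrument drift would be most people's first guess, but the labelled standard corrects for that.

The method does assume that a stabilized molecule is inert, when stabilizing often just slows the loss. Octyne offers a precedent: added to sediment to shut down ammonia-oxidizing bacteria, it can leave much of their activity intact. My leftover activity would be brush-border trimming of glycine, which cannot be made D. I could misread the resulting fall as dilution by secreted fluid.

Even with D neighbours, those ends may limit the marker to about twice its L form's half-life. A provisional 80 minutes leaves just 12% at four hours. Other labs' findings are inconsistent, so I'd test this with five samples over 160 minutes. I'd search for losses from each end and both, since the main fragment may differ from the L form's. If fragments rise as the parent drops, I'll switch to a nonpeptide marker.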